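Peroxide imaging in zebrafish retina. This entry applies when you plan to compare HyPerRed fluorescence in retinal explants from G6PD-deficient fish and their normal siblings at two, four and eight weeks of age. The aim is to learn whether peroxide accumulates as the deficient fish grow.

1. Pilot both genotypes and sensorless fish at eight weeks, using identical settings. HyPerRed anecdotally goes dark in fly neurons after prolonged pentose phosphate knockdown. This is untested in fish, but would mimic low peroxide.
2. At each age, confirm that both genotypes exceed background and respond reversibly to oxidant, because age matching cannot correct unequal fading.
3. Reserve fish for late 4-hydroxynonenal staining, which detects lipid oxidation without a sensor.
4. If both genotypes pass, image as scheduled. Otherwise, report failed samples as unmeasurable and image younger fish.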